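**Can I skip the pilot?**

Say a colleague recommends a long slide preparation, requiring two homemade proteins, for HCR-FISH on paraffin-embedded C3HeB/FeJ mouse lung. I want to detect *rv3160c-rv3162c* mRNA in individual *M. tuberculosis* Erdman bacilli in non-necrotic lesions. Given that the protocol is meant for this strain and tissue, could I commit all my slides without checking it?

**Best answer:** No, because results are mixed across labs. Assuming you mean staged envelope digestion, it does reveal bacilli that heating alone overlooks in this tissue, and it detects your operon. The RNase-protected series runs through glycosidases, SDS, proteases, acid, two mycolate esterases and lysozyme before retrieval.

Whether you need it over simpler enzymes is less certain. Before purifying anything, test lysozyme/achromopeptidase with probes for 16S, a reliably expressed mRNA and a negative control. Should rRNA appear with scant specific mRNA, make the esterases, confirm improvement on the next section, and commit your slides.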